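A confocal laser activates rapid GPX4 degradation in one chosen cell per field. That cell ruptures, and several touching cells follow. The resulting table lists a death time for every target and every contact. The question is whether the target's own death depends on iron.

A chelator can delay death only by reaching the iron involved. Targets probably use intracellular iron, while transmission also needs iron outside. It follows that poorly permeant deferoxamine can save contacts yet fail on targets, and extra hours of incubation need not help. Therefore, keep membrane-permeable 2,2′-bipyridyl at 100 µM present before and after the laser pulse, and compare the targets' death curve alone with vehicle. Protection supports an iron requirement. Since this pattern is not consistent across laboratories, test both compounds on your own cells.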